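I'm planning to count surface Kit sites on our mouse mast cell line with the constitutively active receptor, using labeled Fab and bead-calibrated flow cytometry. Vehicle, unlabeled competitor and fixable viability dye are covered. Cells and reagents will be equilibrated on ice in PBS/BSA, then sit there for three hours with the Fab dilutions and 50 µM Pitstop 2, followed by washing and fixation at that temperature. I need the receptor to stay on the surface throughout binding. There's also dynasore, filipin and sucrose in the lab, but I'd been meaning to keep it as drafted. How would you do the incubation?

Constitutively active Kit can turn over rapidly in warm cells, but kinase activity does not overcome the cold arrest of membrane traffic. Here the cells and reagents are chilled before mixing and stay cold through washing and fixation. Both clathrin-dependent and clathrin-independent uptake should be negligible, with no warm interval during which the receptor could escape.

The Fab is monovalent, so it should not crosslink Kit, and it lacks the Fc region that mast cell receptors would bind. The unlabeled competitor measures nonspecific binding, while the dilution series shows whether a plateau is reached. Cold washes slow dissociation. The viability dye excludes damaged cells, in which Fab could reach the intracellular Kit pool and inflate the count.

That leaves Pitstop 2, whose intended job is already being done by the ice. Its other effects need not stop in the cold. It is a hydrophobic compound with activities beyond clathrin, and three hours at 50 µM carries a risk of disturbing membranes or reducing viability. BSA may bind some of it, but that would weaken its intended action too. The vehicle control and viability dye could reveal harm, although they would not rescue a binding curve collected on affected cells. Such harm is not certain, but there is essentially no additional retention to gain in exchange for risking it.

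The alternatives offer the same poor trade. Dynasore has membrane effects beyond dynamin inhibition and also binds serum proteins. Filipin binds cholesterol and can permeabilize the plasma membrane, which is particularly unhelpful when only surface sites should be accessible. Hypertonic sucrose shrinks cells and changes their scatter and surface geometry. None improves on continuous chilling for this measurement.

Leave out Pitstop 2, and with it the now unnecessary vehicle arm, and substitute no other inhibitor. Incubate the prechilled cells with the Fab dilutions in PBS/BSA for three hours on ice, keeping the competitor and viability dye, then wash and fix cold as planned.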